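When you store respiratory syncytial virus (RSV) for infectivity or antibody-binding assays, it is unsafe to assume that refrigeration preserves it better than room temperature. In a cold-sensitive clinical isolate held in suspension, a day at 4 °C removes over half of the prefusion F signal and essentially all infectivity. Total F stays unchanged, so an antibody that binds both conformations misses the damage.

For a day-long hold of such an isolate, use 20 °C. This largely preserves infectivity. Prefusion signal still declines, though less than at 4 °C, with the size of that advantage resting only on semiquantitative dot blots. Prefusion signal survives 12 hours at 4 °C, though infectivity at that point is untested.

Prefusion F is metastable and refolds irreversibly to drive membrane fusion. In the sensitive virus, cold causes F to lose its prefusion conformation, so virions still attach and are taken up but fail to fuse. Holding at 20 °C protects infectivity whether or not cold also damages other parts of the virion.

Monitor stored virus with both AM22, which binds only prefusion F, and palivizumab, which reports total F. Spot 2 µL in triplicate onto nitrocellulose, dry, block in 4% skim milk for 1 hour at room temperature, and rinse in 1% milk. Probe separately with AM22 (1:500) or palivizumab (1:1000), follow with HRP anti-human IgG (1:5000), and develop by chemiluminescence. Calculate AM22/(AM22 + palivizumab), normalized to untreated virus. Titrate as well when infectivity matters, because noninfectious virus can retain substantial prefusion signal.

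For another isolate, buffer or assay format, hold aliquots at both temperatures for the intended time and compare them with untreated virus in your own assay. Keep refrigeration if readings stay near baseline, use 20 °C if it does better, and shorten the hold if both decline.

This behavior is established for RSV/Sendai/851/13, a subgroup B isolate grown in HEp-2 cells. Many clinical isolates lose infectivity in the cold to varying degrees, while some are stable and laboratory strains lose little. Prefusion loss is untested in other isolates, patient specimens, purified or plate-bound virions and recombinant F, so treat their cold stability as unknown. For ELISA coating, run the temperature comparison, and where refrigeration lowers the prefusion signal, first try coating in PBS at 20 °C for one to two hours.

By default, keep holds of clinical isolates short, and when a cold-sensitive isolate must wait a day in suspension, keep it at 20 °C.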